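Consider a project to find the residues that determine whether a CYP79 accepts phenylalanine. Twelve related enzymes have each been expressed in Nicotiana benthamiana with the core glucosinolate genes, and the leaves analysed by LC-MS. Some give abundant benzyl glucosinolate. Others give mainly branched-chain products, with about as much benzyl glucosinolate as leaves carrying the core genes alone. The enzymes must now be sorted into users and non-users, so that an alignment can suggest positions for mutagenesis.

The alignment can only be as good as the labels, and these data do not yet identify any non-users. Subtracting the control would assume that the host makes the same amount of benzyl glucosinolate in every treatment. That background can disappear when an active CYP79 is present, so a peak matching the control may belong wholly to the enzyme. Calling it zero could place a weak user in the wrong group and point to the wrong residues.

Assign the labels as follows.

1. Infiltrate the candidates alongside a no-CYP79 control and an active enzyme that does not use phenylalanine, such as CYP79D2. Hold the downstream genes and each strain's dose constant, and measure every product in both controls.

2. Tabulate unsubtracted amounts with both controls and the detection limits.

3. Compare the controls. If CYP79D2 lowers the benzyl signal, subtraction is unjustified. This scarcely affects products far above background.

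4. For candidate mean M and no-CYP79 mean B, bound the enzyme's contribution between max(0, M − B) and M. If both were 1 nmol/g, the range would be 0 to 1. These bounds omit sampling error and assume that the enzyme does not raise host production.

5. Label an enzyme a user if it significantly exceeds B, and unresolved if it matches B. Suspect weak activity if it makes other products abundantly and retains a benzyl signal that a comparably active control abolishes. Check for oxime formation in microsomes given phenylalanine alone.

6. Before labelling any non-user, repeat with both the aliphatic and aromatic core pathways, because the profile depends on the partner genes. Keep chain elongation genes in a separate treatment.

Leave unresolved enzymes out when choosing residues. The evidence for background suppression is sparse and concerns highly active enzymes. Weaker ones may suppress less, so do not subtract the CYP79D2 value instead. The final labels describe what each enzyme accepts in this host and do not establish its native role.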